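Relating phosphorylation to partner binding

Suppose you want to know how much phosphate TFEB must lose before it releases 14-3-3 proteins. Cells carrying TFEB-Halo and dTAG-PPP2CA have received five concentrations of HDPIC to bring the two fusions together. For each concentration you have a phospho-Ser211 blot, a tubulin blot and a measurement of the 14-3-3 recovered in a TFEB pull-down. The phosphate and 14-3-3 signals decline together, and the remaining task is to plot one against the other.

Both signals depend on how much TFEB is present, so protein loss alone could produce a convincing curve. Chloroalkane HaloTag-dTAG bridges such as HDPIC can deplete TFEB-Halo as the dose rises without detectably dephosphorylating it. The band weakens but keeps its position.

Before plotting, blot for total TFEB and calculate three quantities:

- Abundance is the entire TFEB smear divided by tubulin.
- Phosphorylation is phospho-Ser211 divided by total TFEB.
- Binding is recovered 14-3-3 divided by recovered TFEB.

Repeat the titration with inactive PPP2CA H118Q and with dTAG alone, matching expression. The plot is interpretable only if phosphorylation falls in a way that needs both compound and active enzyme. Fading in all three lines means the compound is depleting TFEB.

In that event, keep the phosphatase and replace Halo with bromoTAG. The non-covalent bridge BDPIC lets dTAG-PPP2CA dephosphorylate TFEB rapidly, and 100 nM for two hours is a sensible start. Apply the same controls before measuring binding again, since every target needs its own validation of tags and ligand.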